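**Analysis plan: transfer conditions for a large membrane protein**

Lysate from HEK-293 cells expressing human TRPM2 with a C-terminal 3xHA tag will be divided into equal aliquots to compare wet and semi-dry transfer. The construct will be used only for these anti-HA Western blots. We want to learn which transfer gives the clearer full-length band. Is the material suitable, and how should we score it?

Keep the 3xHA construct and run the blots as planned. Cutting back to one HA copy matters when human TRPM2 must function, since the triple-tagged channel barely responds to H2O2 and gives small ADP-ribose currents. This study requires only detection, and the protein blots at its expected size.

Load equal amounts on matching gels, and keep antibody dilutions and imaging settings constant. Measure the background-subtracted full-length band in unsaturated images across replicate transfers. Adopt the method that consistently gives the better signal relative to background.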